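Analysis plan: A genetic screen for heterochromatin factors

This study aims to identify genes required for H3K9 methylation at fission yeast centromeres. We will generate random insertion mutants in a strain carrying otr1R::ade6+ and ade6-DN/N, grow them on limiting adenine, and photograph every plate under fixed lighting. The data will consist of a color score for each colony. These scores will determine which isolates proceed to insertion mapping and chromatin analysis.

We will rank colonies by similarity to an ade6-DN/N clr4∆ control grown alongside the parent. Because published experience is mixed, we will verify its shade before scoring. We expect distinct pink, although clr4∆ is nearly white with ade6-m210. Ranking by whiteness would therefore reject mutants with complete heterochromatin loss.

Matching pinks will proceed to H3K9me2 ChIP. Reds will be excluded, and near-whites will be archived separately, since they may reflect chaperone defects, altered transcription or silencing of a pigment gene. We will not score them as stronger hits.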